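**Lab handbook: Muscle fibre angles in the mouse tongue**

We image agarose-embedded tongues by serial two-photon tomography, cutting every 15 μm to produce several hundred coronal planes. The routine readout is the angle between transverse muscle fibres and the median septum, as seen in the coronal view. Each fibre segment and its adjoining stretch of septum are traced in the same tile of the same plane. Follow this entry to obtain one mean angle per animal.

1. Note whether the measurement crosses any cuts. Successive planes can creep sideways, by up to a few hundred microns over a stack, which gives a false lean to anything followed through depth. Such work needs an independent reference, such as embedded spherical beads. Here both lines lie in one tile of one plane, so use the images as acquired.

2. Select planes at regular intervals through the region of interest. This prevents you from favouring the most striking fibres.

3. Mark two well-separated points on the fibre and two on the septum, using calibrated coordinates. Longer lines make small clicking errors matter less.

4. Calculate each line's direction as atan2(Δy, Δx), and record the smaller angle between the lines. Any offset of the plane moves all four points equally, so it cancels when you subtract coordinates.

5. Average within each animal before comparing groups, because fibres from one tongue are not independent replicates.

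6. Report the result as an angle in the coronal plane, since that is the view you measured. No beads or registration between planes are required.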